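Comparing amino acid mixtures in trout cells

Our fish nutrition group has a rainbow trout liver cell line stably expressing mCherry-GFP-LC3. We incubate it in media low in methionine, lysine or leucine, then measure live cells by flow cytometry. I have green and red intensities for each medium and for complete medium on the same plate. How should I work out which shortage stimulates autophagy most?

Best answer: Give each medium two scores. The customary green/red ratio assumes that red holds steady while lysosomal acid quenches green. However, lysosomes also digest mCherry, and its early decline can nearly match that of GFP. An effective medium could then look inactive.

Evidence for this is mixed across labs, and mammalian timings may not transfer to trout cells grown at cooler temperatures. Run a full starvation time course, including six hours, and look for an early point when both signals drop beyond replicate noise. Then proceed as follows.

1. Make a trout line expressing mCherry-GFP without LC3, and expose it to every medium in parallel to capture changes unrelated to LC3 turnover.
2. For each line and colour, calculate F = median in test medium / median in complete medium on that plate.
3. Calculate R = F(LC3 line) / F(control line).
4. Plot autolysosome formation, 1 − R(GFP), against degradation, 1 − R(mCherry).

Rank the media by formation, and use degradation to judge whether flux is complete. Bafilomycin A1 should largely prevent both losses. If red proves stable in all your media, per-cell ratios remain useful.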